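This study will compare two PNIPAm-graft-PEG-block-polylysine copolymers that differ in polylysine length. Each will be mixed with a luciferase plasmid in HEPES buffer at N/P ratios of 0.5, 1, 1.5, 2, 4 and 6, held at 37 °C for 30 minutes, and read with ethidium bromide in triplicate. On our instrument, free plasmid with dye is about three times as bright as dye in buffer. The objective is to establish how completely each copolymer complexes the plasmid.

Background makes up a third of the free plasmid reading, and the polymers under test can alter that background. Members of this family can quench ethidium by roughly 25% in the absence of DNA. At our signal level, a formulation that matched dye alone could therefore retain about 12% dye accessibility. The analysis will accordingly use a separate blank for each formulation.

1. We will prepare twelve DNA-free blanks in triplicate, one for each copolymer at each ratio. Each will match its sample in polymer concentration, dye, buffer and the 30 minutes at 37 °C.
2. Dye alone (B), free plasmid with dye (D), polyplexes with dye (S) and matched blanks (P) will be read on one plate.
3. Quenching will be calculated as q = 1 − P/B at every concentration. The 25% estimate rests on limited evidence and will not enter the calculation. A common dye blank will be accepted only if q is zero within error throughout.
4. The primary outcome will be 100 × (S − P)/(D − B). The denominator retains B because the reference contains no polymer. Agreement among triplicates will not justify skipping the correction, since all three share any blank error.
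5. We will check that each corrected curve reaches a plateau. Readings below B will be flagged as suggesting quenching, although their absence will not exclude it.
6. If a matched blank is lost, that formulation will receive only a provisional range until it has been measured again.
7. Binding will be confirmed by gel retardation. The subtraction is approximate because bound and free polymer may quench differently, and intercalated dye may also be affected.

Results will be reported as relative dye accessibility, without conversion to a fraction of uncondensed DNA. Compactness will be assessed separately by light scattering. Quenching itself will not count against either copolymer, since a polymer that quenches can still complex DNA well.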